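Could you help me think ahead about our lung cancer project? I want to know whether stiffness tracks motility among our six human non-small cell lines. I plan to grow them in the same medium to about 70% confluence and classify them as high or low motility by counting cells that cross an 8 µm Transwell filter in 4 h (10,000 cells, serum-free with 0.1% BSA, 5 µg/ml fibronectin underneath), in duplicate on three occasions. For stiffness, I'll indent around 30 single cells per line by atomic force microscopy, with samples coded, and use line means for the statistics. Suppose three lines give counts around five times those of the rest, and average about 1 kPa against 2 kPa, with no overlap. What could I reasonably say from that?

Picture one of your cells after detachment. It lands rounded on the filter, attaches over roughly the first hour, encounters fibronectin through a pore and crawls across. Four hours without serum, with BSA present, is mild and leaves little time for division or death to create a fivefold difference.

Could soft cells win simply by fitting through? The nucleus must deform somewhat, but an 8 µm pore offers about 50 µm², well above the roughly 5–10 µm² at which tumour cells stall. Crossing still takes adhesion, protrusion and traction, so passive sieving is unlikely to explain the whole gap. Faster attachment or a stronger fibronectin response could contribute, but these are part of the migration you are measuring, and would matter mainly if you claimed the same ranking on every substrate.

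You could reasonably say that, among these six lines, the more motile ones in fibronectin-directed Transwell migration are about half as stiff. With three lines per group, that is a clear association in a small panel, and it does not show that softness causes movement. Your plan suits the question, and a scratch assay or single-cell tracking would extend the claim to unconfined movement.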